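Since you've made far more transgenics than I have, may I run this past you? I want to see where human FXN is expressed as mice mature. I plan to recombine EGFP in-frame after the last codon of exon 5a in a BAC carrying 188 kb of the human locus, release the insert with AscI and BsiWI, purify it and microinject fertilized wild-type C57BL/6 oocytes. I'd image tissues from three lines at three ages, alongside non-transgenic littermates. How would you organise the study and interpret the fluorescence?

With 188 kb of the locus you should carry most of the regulatory sequence, and a C-terminal fusion leaves the N-terminal mitochondrial targeting signal free. EGFP is larger than mature frataxin, so might it impair function? That would matter for rescuing a knockout. Your mice keep both endogenous copies, though, and the fusion only has to be made and fluoresce to show where the gene is expressed, so I'd keep the design.

I'd check the released insert on a pulsed-field gel, screen founders for both ends and the fusion junction, and establish three independent lines with measured copy numbers. Image hemizygous offspring, since founders can be mosaic. One, four and twelve weeks would cover maturation, with roughly four to six animals of mixed sex per line and age. Keep processing and exposure constant for each tissue, and use the littermates to set autofluorescence at every age.

I'd expect widespread, fairly modest mitochondrial fluorescence, and would look particularly at heart, dorsal root ganglia, spinal cord, cerebellum, liver and skeletal muscle. Anti-GFP staining will help where it is faint. Lines may differ in overall brightness with copy number, so compare ages within each line, then compare patterns between lines.

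Go ahead, and read above-background fluorescence as the steady-state level of fusion protein made from the human locus. The tissue patterns and age trends shared by all three lines are your FXN expression map.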